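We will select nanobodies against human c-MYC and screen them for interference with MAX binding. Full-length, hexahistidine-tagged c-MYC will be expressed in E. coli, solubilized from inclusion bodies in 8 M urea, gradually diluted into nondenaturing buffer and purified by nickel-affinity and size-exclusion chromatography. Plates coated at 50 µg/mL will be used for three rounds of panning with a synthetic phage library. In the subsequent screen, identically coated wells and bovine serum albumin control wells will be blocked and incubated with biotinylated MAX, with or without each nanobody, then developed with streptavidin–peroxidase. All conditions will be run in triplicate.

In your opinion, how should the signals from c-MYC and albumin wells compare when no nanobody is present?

c-MYC is largely intrinsically disordered. It binds MAX through a C-terminal basic helix-loop-helix leucine zipper region of roughly 85 residues, which is only partly helical on its own and folds fully as the two proteins pair. This interaction needs no disulfide bonds, cofactors or mammalian modifications. MAX can form homodimers, but these exchange readily, and pairing with c-MYC is favoured. In this assay, biotinylated MAX captured by the coated protein survives washing and recruits streptavidin–peroxidase, while the albumin wells measure nonspecific sticking.

Recovery from inclusion bodies in 8 M urea raises the question of whether the bait will be misfolded. That would be a serious concern for a protein whose binding site depends on an intricate, preformed structure. Here there is little such structure to lose, and the dimerization region only needs to be soluble and accessible once the urea is removed. Gradual dilution allows this, and size-exclusion chromatography separates out large aggregates. Some molecules will adsorb with their zipper obscured, but 50 µg/mL is enough to saturate an ordinary binding plate, and only a fraction needs to remain available for an enzyme-amplified readout. The preparation is therefore a reasonable one for both panning and screening.

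With no nanobody present, the c-MYC wells should give a strong signal, clearly above the albumin wells, which should stay near the reagent background. The exact ratio will depend on MAX concentration, washing and development time, but the difference should comfortably exceed the scatter among triplicates.

That difference represents MAX binding to the immobilized c-MYC and provides the uninhibited reference for the screen. Subtract the matching albumin signal, set the no-nanobody value to 100%, and take forward nanobodies that reproducibly lower it as candidate inhibitors of the interaction.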